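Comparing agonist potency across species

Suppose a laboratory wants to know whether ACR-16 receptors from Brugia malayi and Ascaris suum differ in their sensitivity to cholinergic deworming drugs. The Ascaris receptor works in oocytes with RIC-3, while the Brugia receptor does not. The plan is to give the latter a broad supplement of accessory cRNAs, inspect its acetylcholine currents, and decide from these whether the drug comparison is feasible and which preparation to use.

Currents arise only from receptors that assemble and reach the surface, so the feasibility decision depends on the helpers injected. For Brugia ACR-16, adding NRA-2 or EMC-6 to RIC-3 gives small, noisy responses, while pools containing them give less or none. A broad supplement could end the project by concealing a useful helper.

Begin with one oocyte batch. Compare receptor plus RIC-3 alone, with C. elegans NRA-2, EMC-6 or NRA-4 individually, and with the pool. NRA-2 is the best supported. Deliver 12.5 ng of each cRNA in 50 nL, and apply 100 µM acetylcholine to all groups on day two, using the Ascaris receptor as the positive control. Look again on day three, since weak relatives can develop slowly, without counting on delay to overcome silence.

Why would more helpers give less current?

The cause is not known. An incomplete set of helpers might disturb their normal function, or the additional cRNA might compete for translation. Single additions are sensible under either explanation.

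Verify the best group in another batch, and balance total RNA with an unrelated cRNA to distinguish interference from load. Silence in every test group says nothing about pooling. Pairs are then the first thing to try, since some receptors require combinations.

Even the best single helper leaves native Brugia ACR-16 too weak for drug curves. Substitute the Ascaris intracellular loop and repeat the screen. That loop makes the receptor detectable with RIC-3 alone and increases its current with NRA-2 severalfold, although very variably, and pools still depress it. Because the swap could shift pharmacology, also compare Ascaris ACR-16 carrying the Brugia loop with the unaltered Ascaris receptor.

Base the feasibility decision on the chimera with its best single helper, using a pool only if it gives as much current or more, and report any resulting potencies as approximate.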